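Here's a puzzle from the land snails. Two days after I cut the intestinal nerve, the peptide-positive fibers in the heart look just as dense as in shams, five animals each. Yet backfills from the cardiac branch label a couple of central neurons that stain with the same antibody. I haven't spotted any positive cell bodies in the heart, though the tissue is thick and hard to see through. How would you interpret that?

Most likely, two days is simply too soon. Severed snail axons can survive and retain peptide for weeks, so unchanged staining is quite compatible with a central origin. Your double-labeled neurons remain the best candidates, although the backfills show only that their axons enter the cardiac branch.

Two other explanations deserve checking. Some axons may have escaped the cut, so confirm at dissection that it was complete and lay between the ganglia and the cardiac branch point. Backfilling that branch in a lesioned animal should label no central cells unless a route remains. Less likely, the fibers come from local neurons hidden in the thick tissue. Open the heart, pin it flat and clear it in glycerol after staining, or cut serial 20 µm sections, including the atrioventricular junction and nerve entry.

The quickest test is to stain the nerve stumps, if you kept them, or ligate the nerve for 24 to 48 hours in a few new animals. Peptide accumulating mainly on the ganglion side indicates transport toward the heart, especially if you tie the cardiac branch itself. Strong accumulation on the heart side would suggest a peripheral contribution. Buildup may not appear, so also compare with sham nerves for fading on the side cut off from the cell bodies. That can take three days in Aplysia, and your snails will need their own time course.

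Then repeat the lesion with collections at about two, four and eight weeks, using five animals and matched shams each time. Remove 2 to 3 mm of nerve and check for reconnection, because regeneration can conceal a loss. Keep the snails active and fed at around 20 °C, since cold slows degeneration. Score fiber length per area blind, in the same heart regions, as brightness can mislead when silenced terminals retain their peptide.

Substantial loss would support a central source, while a stable remainder would suggest a second supply. If the fibers persist and you still find no somata, inject the candidate neurons with Neurobiotin in a ganglion and heart preparation, and look for filled, immunoreactive terminals.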